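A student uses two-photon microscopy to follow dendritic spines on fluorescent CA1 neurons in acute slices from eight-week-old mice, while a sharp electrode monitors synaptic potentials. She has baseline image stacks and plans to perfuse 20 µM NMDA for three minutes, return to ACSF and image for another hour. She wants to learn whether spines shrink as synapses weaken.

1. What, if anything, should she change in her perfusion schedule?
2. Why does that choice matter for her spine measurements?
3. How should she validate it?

**Answer 1.** She should switch directly from NMDA to 100 µM APV for five minutes before rinsing, with 1.3 mM magnesium and 1 mM ascorbate in all her ACSF. This halts receptor activation while permitting long-term depression.

**Answer 2.** Washing alone can leave neurons depolarized for good, probably because NMDA clears slowly. Analyzing only survivors could misrepresent how spines typically respond.

**Answer 3.** Because the protection has not been quantified, she should count unrecovered neurons and confirm synaptic depression against slices given only APV and imaged equally long.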